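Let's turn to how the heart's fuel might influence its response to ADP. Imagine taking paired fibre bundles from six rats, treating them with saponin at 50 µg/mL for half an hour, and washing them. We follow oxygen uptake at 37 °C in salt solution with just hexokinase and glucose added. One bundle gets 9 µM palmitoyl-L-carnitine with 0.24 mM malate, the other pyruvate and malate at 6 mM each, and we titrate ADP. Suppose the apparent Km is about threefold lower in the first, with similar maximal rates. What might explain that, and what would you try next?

Let's start with what this Km measures. In permeabilized heart fibres, ADP has to diffuse through the bundle and cross the outer mitochondrial membrane, mainly through VDAC, before reaching the translocase. Those barriers make the apparent Km much higher than in isolated mitochondria, so a threefold fall could reflect easier access without any change in the translocase itself.

We might worry that palmitoyl-L-carnitine, being an amphiphile, simply damages membranes, especially with no albumin to bind it. To explain our result, it would have to open the outer membrane substantially while leaving respiration intact. But 9 µM is a low, ordinary substrate concentration, and frank detergent damage generally takes tens of micromolar or more. We would also expect such damage to release cytochrome c and depress the maximal rate, whereas ours is preserved. A subtle membrane effect remains possible, but damage is an unlikely explanation.

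Could the fatty acid bundle just be fuel-limited? A lower respiratory ceiling would flatten ADP gradients and make the curve saturate earlier. We would need a substantially lower maximum to get a threefold shift that way, and the similar maximal rates argue against it.

So our best reading is that fatty acid oxidation really does increase the mitochondria's apparent sensitivity to ADP, plausibly by changing matrix volume, membrane contacts or outer membrane permeability, although these data don't pick the mechanism. Next, we would give pyruvate and malate with and without 9 µM palmitoyl-L-carnitine, and compare the non-oxidized D-isomer. If oxidation matters, only the L-isomer should lower the Km, and the much less surface-active octanoyl-L-carnitine should do so too. We would finish each run with cytochrome c, expecting little stimulation. Then we would repeat the comparison in isolated mitochondria, where a much smaller shift would point to the access barriers retained in fibres.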